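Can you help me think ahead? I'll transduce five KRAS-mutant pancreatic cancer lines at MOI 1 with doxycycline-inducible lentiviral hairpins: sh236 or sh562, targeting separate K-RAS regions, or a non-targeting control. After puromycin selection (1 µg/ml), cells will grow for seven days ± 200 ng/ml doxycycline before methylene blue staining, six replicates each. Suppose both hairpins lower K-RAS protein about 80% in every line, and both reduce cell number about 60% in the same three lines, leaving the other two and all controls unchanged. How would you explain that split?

Knockdown is about 80% in all five lines, so poorer delivery or induction would not explain why two keep growing. The unchanged non-targeting controls also show that doxycycline and hairpin expression are tolerated.

Could a hairpin such as sh236 be slowing growth through unintended targets or its own toxicity? With one hairpin, that would be a serious possibility. But sh562 has a different sequence and hence largely different off-targets, and the two would have to cause the same 60% loss by accident in exactly the same three lines while sparing the other two. That is very unlikely compared with their acting through the target they share.

Carrying a KRAS mutation also does not guarantee continued reliance on it. Pancreatic cancer lines vary in this respect, and some sustain growth through other signalling routes or on the K-RAS that remains.

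The split therefore reflects differing K-RAS dependence. Three lines need K-RAS for their full proliferation or survival, while the other two tolerate an 80% reduction over seven days in these culture conditions.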